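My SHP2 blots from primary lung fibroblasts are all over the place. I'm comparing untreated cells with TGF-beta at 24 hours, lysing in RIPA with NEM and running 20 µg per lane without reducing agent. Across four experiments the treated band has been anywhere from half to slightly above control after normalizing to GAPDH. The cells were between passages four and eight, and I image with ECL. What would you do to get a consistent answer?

I'd rerun your four existing lysate sets with reducing agent and normalize to total protein. My best bet is that the measurement is causing most of the scatter. These are the causes I'd consider, likeliest first.

1. The nonreducing gel mixes up abundance and oxidation. TGF-beta raises oxidant production, and oxidized SHP2 can migrate differently or be detected less well, draining the main band. Add 100 mM DTT, comfortably above your NEM concentration, and heat for five minutes at 95 °C.
2. GAPDH is a poor reference here. TGF-beta increases glycolysis in fibroblasts, and GAPDH often saturates at 20 µg with ECL. Use Ponceau or a fluorescent total protein stain, and run 5, 10, 20 and 40 µg to find SHP2's linear range on a digital imager. Avoid actin, which also responds.
3. The cultures differ. Primary fibroblasts drift toward senescence and a myofibroblast state between passages four and eight. Use passages four to five, match donor and seeding density, starve overnight in 0.5% serum, and treat with 2 to 5 ng/mL TGF-beta from single-use aliquots. Confirm the response by alpha-smooth muscle actin or fibronectin.

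To tell these apart, run all eight lysates on one reducing gel and one nonreducing gel, and normalize each both ways. If DTT removes the scatter, it was redox state, and if total protein normalization does, it was GAPDH. If the same experiments stay low throughout, look at their passage and donor, and repeat with matched cultures, adding PTPN11 qPCR. A small or absent change may be the real answer.

If oxidation is what you're after, use the reduced blot for total SHP2 and measure oxidation separately by blocking with NEM, reducing, labeling with biotin-maleimide and pulling down on streptavidin.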